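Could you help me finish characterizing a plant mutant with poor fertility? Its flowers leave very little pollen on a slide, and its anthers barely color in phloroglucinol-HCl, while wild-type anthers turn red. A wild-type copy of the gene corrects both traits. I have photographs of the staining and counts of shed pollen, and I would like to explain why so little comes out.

First find out whether the anthers open and what they hold. Phloroglucinol mainly detects coniferaldehyde residues, so a pale anther can be lignified and open normally, yet shed little because its pollen has died. Rescue cannot settle this, since one gene may affect both traits independently.

Compare at least three plants per genotype.

1. Section anthers from late buds through open flowers and stain with toluidine blue. Record when they open and whether pollen disappears.
2. Apply Alexander stain to intact anthers. Filled grains turn purple, and aborted grains are green and collapsed.
3. Test survivors with DAPI and germination in vitro.
4. Image cleared endothecium at identical confocal settings, exciting at 405 nm and collecting at 420–530 nm. Retained autofluorescence suggests altered lignin composition, while its loss supports reduced deposition.
5. Put wild-type pollen on mutant pistils to check female fertility.

Closed or late-opening anthers with pollen inside support failed dehiscence. Normal opening with collapsed grains indicates abortion. Until you have looked, call the cause undetermined, because even "likely impairs dehiscence" exceeds your evidence.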